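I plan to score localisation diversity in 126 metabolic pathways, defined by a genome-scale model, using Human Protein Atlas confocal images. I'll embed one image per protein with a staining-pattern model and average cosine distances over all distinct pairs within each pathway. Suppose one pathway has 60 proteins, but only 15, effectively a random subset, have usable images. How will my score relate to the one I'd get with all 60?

Let's draw the full 60 by 60 distance table. It holds 1,770 distinct pairs, and our 15 proteins give us 105 of them. With a random subset, every pair has the same chance of inclusion, so the expected average of our 105 equals the average of all 1,770. A range or a count of compartments would tend to shrink with fewer proteins, but a mean over distinct pairs doesn't.

Now we can ask what else went into each image. Fixative and detergent can extract soluble protein or mask epitopes, antibodies can bind off target, and the reference stains and growth surface bring cell shape into the picture. The embedding may therefore carry some preparation and cell-line differences alongside localisation. That could affect what the score means, but it applies to the 60-protein score too. To bias our comparison, those effects would have to determine which proteins have usable images, for example by preferentially losing secreted enzymes. With an effectively random subset, that route is closed.

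What remains is sampling noise. Our 105 pairs share proteins, so they aren't 105 independent observations. Roughly, the standard error is twice the standard deviation of each protein's mean distance to the others, divided by the square root of 15, then multiplied by 0.87 because we sampled a quarter of the pathway. If that standard deviation were 0.05, purely for illustration, we'd get an error of about 0.02. Missing a few unusual proteins would put us low, while catching them would put us high.

So we should expect the same score on average as with all 60, only less precise, and we need no correction for coverage. We can estimate the uncertainty by jackknifing over proteins, and treat this pathway's rank as unresolved against others whose scores fall within that uncertainty.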